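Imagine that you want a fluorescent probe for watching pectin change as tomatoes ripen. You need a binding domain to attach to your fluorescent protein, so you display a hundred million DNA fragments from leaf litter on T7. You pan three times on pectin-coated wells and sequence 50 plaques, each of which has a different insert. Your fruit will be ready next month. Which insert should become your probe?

Most people would label the likeliest-looking sequences and start staining. But they would probably be labeling background. Sugar binders may gain only fifteenfold per round. Multiply one in a hundred million by fifteen three times, and you have roughly one in thirty thousand. You need six rounds to approach one in ten.

So carry on to eight, choose inserts that keep appearing, and verify pectin binding with purified protein before making your probe. Fifteen is a rough figure from limited evidence, so measure yours by following a known binder mixed into empty phage.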